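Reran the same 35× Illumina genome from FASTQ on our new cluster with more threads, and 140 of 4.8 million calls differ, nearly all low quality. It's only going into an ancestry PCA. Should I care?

No, either call set is fine for your PCA. The 140 differences amount to about 0.003% of your calls, and an ancestry PCA draws on tens of thousands of common, well-behaved SNPs or more. Few of the discordant calls will survive filtering, and any that do won't visibly move your sample.

The thread count is the likely cause. BWA-MEM, if that is your aligner, processes reads in batches whose size depends on the number of threads, and estimates the insert size distribution for each batch. A few ambiguous reads therefore get placed or scored differently, tipping borderline calls over or under a threshold. Different processors or software versions can have similarly small effects. If you want repeatable runs in future, fix the batch size with -K 100000000 and use the same container, reference and input order. There is no need to rerun this one.

For the PCA itself, I would proceed like this:

1. Choose a reference panel on the same genome build, such as 1000 Genomes, adding HGDP if you want broader population coverage.
2. Keep biallelic autosomal SNPs with a minor allele frequency above 5% in the panel, and exclude long-range LD regions such as the MHC.
3. Prune for linkage disequilibrium, for example with --indep-pairwise 200 50 0.2 in PLINK, so that correlated blocks don't dominate the components.
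4. Genotype your sample at those sites from the gVCF or BAM. An ordinary single-sample VCF omits homozygous reference sites, and treating them all as missing can badly distort the sample's position.
5. Compute the components on unrelated panel members and project your sample onto them, using PLINK 2 or smartpca.

Keep whichever run matches the setup you'll be using from now on, and record its versions and thread count for the methods.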